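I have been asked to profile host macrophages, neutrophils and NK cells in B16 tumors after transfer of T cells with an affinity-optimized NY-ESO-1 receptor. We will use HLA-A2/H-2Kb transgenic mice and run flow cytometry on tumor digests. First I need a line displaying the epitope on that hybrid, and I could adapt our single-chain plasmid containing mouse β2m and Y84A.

With that plasmid, I could end up profiling tumors my T cells never recognize. On B16, these NY-ESO-1 trimers with mouse β2m and either Y84A or a disulfide trap elicit no response, even from cells that readily kill pulsed targets. Which feature matters is unsettled, so I'll copy the working design whole: human β2m leader, human β2m, native Y84 and H74L. Before implanting, I'll check for specific killing. If there is none, I'll test peptide-pulsed B16 with the untethered hybrid alongside, giving both targets IFN-γ first, and revisit the construct if only those are killed.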